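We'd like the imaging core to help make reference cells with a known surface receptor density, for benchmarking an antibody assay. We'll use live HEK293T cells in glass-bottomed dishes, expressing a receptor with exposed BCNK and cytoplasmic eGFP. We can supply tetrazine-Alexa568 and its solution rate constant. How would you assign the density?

We would be wary of using a rate from one environment to certify a quantity in another, since the answer inherits the first environment's speed. TEV protease cuts readily in a tube, yet in cells it can leave a site beside a folded domain mostly uncut, probably through restricted access.

Your constant could likewise promise too much reaction. The assigned density would be low, and every assay calibrated on it would read low.

Cell-surface labeling can tail off after an initial minute or two, leaving around 20% tagged under tolerated conditions. Stronger, longer or warmer staining returns little, and exceeding 1.6 µM can harm cells. Since laboratories get differing results, we should check yours.

Stain at 1.5 µM for five minutes on ice. We'll calibrate eGFP and BCNK-reacted dye for brightness by correlation spectroscopy, then image 15–40 cells. After dividing the membrane eGFP count by 0.8 for dark molecules, we'll assign density from it and report the measured fraction carrying dye.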